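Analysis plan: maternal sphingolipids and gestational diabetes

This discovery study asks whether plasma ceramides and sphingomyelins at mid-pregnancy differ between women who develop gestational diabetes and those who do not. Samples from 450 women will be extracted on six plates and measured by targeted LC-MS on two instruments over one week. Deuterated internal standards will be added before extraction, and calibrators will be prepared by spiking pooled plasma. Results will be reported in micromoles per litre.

Concentrations will be calculated from the acceptable calibration curve nearest in injection time on the same instrument. Analyte-to-standard ratios can change during a long run, even with a co-eluting labelled analogue. A single curve would scale each result by approximately the current slope divided by the original slope, so a 15% fall in slope would appear as 15% less lipid. A pooled fit would retain the time trend.

Layout. Every plate will include a complete calibration series, with the series evenly spaced and a closing one on each instrument. Cases and controls will be randomised across instruments, plates and positions. Each plate will also contain blanks and six dispersed pooled quality controls (QCs).

Fitting. Area ratio R will be regressed on added concentration C as R = a + bC, separately for each lipid and series, with 1/C weighting of the spiked levels. Acceptance requires r² above 0.99 and a minimum of six standards within 25% of nominal. A failed curve will be replaced by the next closest passing curve from that instrument.

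Calculation. Once blanks are confirmed negligible, samples and QCs will be converted as C = R/b. The intercept will not be subtracted, because it contains the calibrator plasma's endogenous lipid.

Verification. Slopes and QC concentrations will be plotted against injection time by lipid class and instrument. QC coefficients of variation will be reported under both single-curve and nearest-curve calibration. Corrected values must vary by no more than 25% on this measure and show neither trends nor steps. Failing sections will be remeasured in interleaved replicates alongside a new curve. Groups will be compared only after these checks.

Limitations. Evidence on the size of the benefit is limited, and this approach has not been shown to beat QC-based LOESS smoothing. Curves may be pooled for any class whose slopes and QCs prove stable.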